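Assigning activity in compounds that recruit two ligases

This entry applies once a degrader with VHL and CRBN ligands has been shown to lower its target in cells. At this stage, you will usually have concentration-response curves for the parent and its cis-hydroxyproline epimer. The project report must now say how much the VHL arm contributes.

1. Withhold judgment on those curves. Higher epimer exposure can let CRBN alone match or exceed the parent's activity, even when VHL matters.
2. Measure the parent's degradation potency and rate in matched wild-type and VHL-knockout cells. This is the deciding comparison, because the molecule stays constant.
3. Repeat with another clone, since clonal differences can inflate shifts.
4. Obtain each compound's CRBN engagement ratio, IC50(live)/IC50(lysed), bracketing your assay time. Given equal lysed values, a lower ratio suggests greater exposure. Precedent is slim, so check every series.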